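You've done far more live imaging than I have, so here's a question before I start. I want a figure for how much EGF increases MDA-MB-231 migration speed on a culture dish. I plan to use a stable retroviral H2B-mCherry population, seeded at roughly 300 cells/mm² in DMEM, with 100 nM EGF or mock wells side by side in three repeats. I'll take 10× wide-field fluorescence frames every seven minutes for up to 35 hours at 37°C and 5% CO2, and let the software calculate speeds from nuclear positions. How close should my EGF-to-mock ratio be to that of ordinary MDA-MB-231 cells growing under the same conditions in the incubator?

The label is the first thing that separates these cells from ordinary ones. Tagged H2B could alter chromatin or nuclear stiffness, but stable expression is generally well tolerated, a mixed population averages out insertion effects, and an open dish does not require nuclei to squeeze through gaps. To bias the ratio, the label would also have to change EGF responsiveness, since a proportional change in both speeds cancels. A large effect of that kind is unlikely.

Illumination adds about 300 exposures. However, mCherry is excited by yellow-green light, which the riboflavin in DMEM barely absorbs, and bright nuclei need only short exposures at 10×. Appreciable photodamage is unlikely at modest intensity.

Evaporation over 35 hours could concentrate the medium, but ordinary chamber humidification keeps this small, and adjacent wells experience it similarly.

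The measured EGF-to-mock ratio should therefore be close to that of unlabelled cells in the incubator, as a rough estimate within 10 to 20% and comparable to the variation between repeats. The plan is sound as it stands, with the figure applying to this dose, density, medium and seven-minute sampling interval.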